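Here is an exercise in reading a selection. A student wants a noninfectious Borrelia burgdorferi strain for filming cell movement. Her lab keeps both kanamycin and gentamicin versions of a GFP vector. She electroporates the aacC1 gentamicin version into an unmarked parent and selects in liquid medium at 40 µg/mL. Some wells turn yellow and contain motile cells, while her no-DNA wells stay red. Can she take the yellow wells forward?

Yellow wells appear when multiplying spirochetes release acid and shift the phenol red in the medium. The color tells us that something grew, so we should ask whether the parent could have grown without the new DNA.

It could have if it already carried the PflgB-aphI kanamycin cassette. Such cells can withstand about four times as much gentamicin as usual, enough to get through 40 µg/mL. For them, you would test the marked parent first and select with 80 µg/mL or more.

Now look at what she actually used. Her parent was unmarked, and the kanamycin vector never entered the experiment. There is no resident cassette to offer protection, and ordinary susceptible cells are inhibited at about half the dose she applied. Her red no-DNA wells agree with that expectation.

So the straightforward reading is the right one, and the yellow wells are good candidate transformants. She should expand them in the same 40 µg/mL gentamicin, do the routine PCR for the construct, and move on to the microscope.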